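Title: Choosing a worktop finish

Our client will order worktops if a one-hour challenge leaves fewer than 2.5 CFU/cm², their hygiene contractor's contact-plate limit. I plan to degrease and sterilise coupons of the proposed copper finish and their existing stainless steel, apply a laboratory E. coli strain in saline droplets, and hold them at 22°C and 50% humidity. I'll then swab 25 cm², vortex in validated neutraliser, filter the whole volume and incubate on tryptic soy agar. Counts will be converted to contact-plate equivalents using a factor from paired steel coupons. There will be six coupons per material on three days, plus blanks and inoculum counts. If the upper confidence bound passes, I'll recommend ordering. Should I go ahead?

The limit works out at about 62 colonies over 25 cm², so I need to ask what could push a count below that without the worktop deserving it. Copper carried off on the swab could keep killing, but the validated neutraliser addresses that. Filtering the whole volume gives adequate sensitivity, and non-selective agar gives injured cells a fair chance. Drying will kill some E. coli, but the steel coupons will reveal how much.

The saline is harder to dismiss. It is nearly inert on stainless steel, whereas chloride corrodes copper and can promote release of the ions that kill bacteria, increasingly so as the droplets evaporate. Degreasing also removes the film that would separate cells from the metal, and saline contains no protein to bind released copper. Real worktops do meet salt, but usually alongside food and grease. These conditions could therefore flatter copper specifically, and the steel comparison wouldn't expose that.

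Then there is the conversion factor, which assumes that swabs and contact plates recover cells in the same proportion from both metals. Copper's oxide and corrosion deposits may hold cells differently, and copper-injured cells may tolerate vortexing and filtration differently from direct transfer to agar. I can't predict the direction of that error, and a confidence bound wouldn't include it. It would matter most near the limit, which is where a more realistic challenge might put the result.

I would go ahead only after two changes. First, apply the bacteria in a low-chloride suspension containing representative organic soil, and base the decision on that challenge. Second, sample separate copper and steel coupons directly with the contractor's type of contact plate, containing a copper neutraliser, in place of converting the counts. I'm fairly sure the original plan risks an overoptimistic pass, though I can't say by how much. If the revised upper bound passes, I would recommend ordering.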